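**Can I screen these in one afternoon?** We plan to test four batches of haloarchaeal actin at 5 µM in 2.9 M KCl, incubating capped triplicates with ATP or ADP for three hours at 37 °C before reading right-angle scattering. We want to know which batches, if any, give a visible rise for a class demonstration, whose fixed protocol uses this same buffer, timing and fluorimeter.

**Best answer:** Evaporation is the usual worry with warm brine, but your tubes are capped.

More interesting is that you will reject samples for lacking a signal that takes more than the underlying activity to produce. Such screens lose true positives, as when yeast correctly repair a nutritional gene yet, for unknown reasons, fail to grow on selective plates. Likewise, a haloarchaeal actin can form pelletable polymer without scattering detectably unless a crowder such as PEG is added.

That may well happen in your tubes, but you are asking what the class will see under identical conditions. A batch that assembles invisibly is as unsuitable as a dead one.

So book the afternoon. Stagger the 24 tubes, read each at three hours, subtract buffer blanks, and keep any batch whose ATP triplicates stand clearly above its ADP triplicates.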